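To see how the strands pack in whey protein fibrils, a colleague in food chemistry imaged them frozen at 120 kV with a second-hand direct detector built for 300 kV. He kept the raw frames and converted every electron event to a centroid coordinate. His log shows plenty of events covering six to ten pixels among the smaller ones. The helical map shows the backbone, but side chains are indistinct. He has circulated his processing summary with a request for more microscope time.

The six- to ten-pixel events stand out, because this sensor is running far below its design voltage. Such events seem to peak near the electron's entry point and trail weak charge elsewhere, probably through backscattering. The trail displaces the centroid, so his conversion puts sharp counts in the wrong places. Choosing the brightest pixel would help, and retaining the whole footprint would help more.

Before booking time, he should recount the frames he has. Events below five pixels keep their sub-pixel centroids. Every other event contributes one count divided evenly, so an eight-pixel event adds 1/8 to each pixel. This damps the high-frequency noise from uncertain positions.

The rule has support from only one detector model. He can check it by holding segments and alignments fixed, converting each version's half-map Fourier shell correlation to SNR = 2FSC/(1 − FSC), and plotting the ratio. He should then restart from motion correction, since alignment may improve too. A few tenths of an ångström is a reasonable hope, although chromatic aberration could still obscure the side chains.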